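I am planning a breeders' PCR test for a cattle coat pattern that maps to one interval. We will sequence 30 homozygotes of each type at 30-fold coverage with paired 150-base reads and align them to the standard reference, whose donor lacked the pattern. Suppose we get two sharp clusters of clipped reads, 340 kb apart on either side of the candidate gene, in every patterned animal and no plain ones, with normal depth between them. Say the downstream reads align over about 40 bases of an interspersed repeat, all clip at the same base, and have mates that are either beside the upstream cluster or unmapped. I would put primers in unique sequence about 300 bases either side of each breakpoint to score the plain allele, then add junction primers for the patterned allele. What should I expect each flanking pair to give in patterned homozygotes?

A flanking pair fails only if the chromosome is really interrupted between its primers, so each cluster needs to earn its status as a breakpoint. Perfect agreement with the pattern across 60 animals rules out random noise, and normal depth argues against deletion or duplication of the 340 kb. An inversion would preserve depth and make both pairs fail, but it also predicts where the mates should lie.

At each inversion junction, fragments would join upstream sequence to downstream sequence. With this coverage, you should see plenty of reads anchored in the unique DNA around the downstream site, which is close enough to hold your primers. You describe none. The only thing placing those reads downstream is about 40 bases of a repeat found in many places, and every mate that maps points to the upstream site. A simple inversion also gives no good reason for unmapped mates, since it only rearranges sequence already in the reference.

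Your reference came from a plain animal, so any DNA peculiar to the patterned allele has no correct place to align. Suppose that allele carries a mobile element inserted at the upstream site. Reads entering it from the flanks would clip there. Reads inside it could be assigned to a short matching stretch of a related repeat, all clipping at the base where the match ends. Their mates would lie either in the upstream flank or deeper in the insertion, unmapped. That accounts for everything, including the absence of both clusters in plain animals. The match falling so nearby is a coincidence, but easier to accept than the missing anchors.

The downstream site would then be intact, and scoring its product as the plain allele would make every patterned homozygote look heterozygous in your finished test.

I favour this reading strongly, though the insertion's length is unknown. Expect the downstream pair to give the ordinary band of about 600 bases, and the upstream pair to give a larger product or, more likely with routine cycling, nothing. Try both on a few known homozygotes of each type before designing junction primers.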